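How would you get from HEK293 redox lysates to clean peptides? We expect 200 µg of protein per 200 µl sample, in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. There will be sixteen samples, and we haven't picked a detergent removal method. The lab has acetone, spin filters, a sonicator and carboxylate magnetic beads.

Best answer: Choosing a cleanup means judging how your sample will behave under conditions quite unlike its present ones. Good methods get rejected when people assume that whatever keeps a molecule dissolved now will continue to do so.

You might cross off the beads because they carry the same charge as SDS-coated protein, and their protocols usually specify neutral pH or higher. Adding ethanol changes matters, probably by weakening detergent binding and aggregating denatured protein onto them. Dismissing them would cost you a quick, convenient option.

That method, SP3, takes your lysate directly, N-ethylmaleimide included. Expect about 90% capture or better without raising the pH. Shear the DNA and incubate at 55 °C for 30 minutes. Mix each sample with 40 µl of beads at 50 µg/µl for five minutes, add 400 µl of absolute ethanol, shake for five and separate for two. Keep the supernatant for a gel check. Wash twice with 80% ethanol, digest in 50 mM HEPES, pH 7.7, with trypsin and Lys-C each at 1:100 by mass, then elute again and pool.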